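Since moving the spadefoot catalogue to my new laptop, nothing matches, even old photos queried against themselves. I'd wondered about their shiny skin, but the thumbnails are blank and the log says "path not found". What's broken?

The catalogue has almost certainly lost track of where the photos are. It probably stores their full locations on the old laptop, and your username, drive letter or folder layout has changed. Shiny skin wouldn't cause blank thumbnails or stop a photo matching itself.

Back up the catalogue, then compare the full path in the log with where that photo really lives. If the photo opens from a different location, use the software's relink or image folder setting to point it there. If there's no such option, recreate the old folder structure exactly and copy the photos into it. Failing that, replace the old part of the paths in a copy of the database, trying one record first.

If the photo is missing, the database probably came over without its images, so copy those from the old laptop or a backup, keeping the filenames. If the path looks right, check that any external drive is connected and that cloud files are fully downloaded.

Once thumbnails return, query an old photo against itself. It should come first, and if it doesn't, rebuild the feature cache or index. Don't wipe the old laptop until that works, and avoid reimporting everything, which could detach photos from their IDs and capture histories.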